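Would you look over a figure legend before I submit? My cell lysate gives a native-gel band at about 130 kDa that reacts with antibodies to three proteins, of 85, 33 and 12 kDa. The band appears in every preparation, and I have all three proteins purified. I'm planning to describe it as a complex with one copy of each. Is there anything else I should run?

Totaling the masses is the usual first move, but it can mislead. If disordered, your 12 kDa protein could carry the real trimer far higher while its own oligomers appear at 130 kDa. Load each protein separately at several concentrations, and verified reconstituted pairs and trimer, next to your lysate. Blot whole lanes, favor the species that align, and confirm binding by co-immunoprecipitation. Before ruling out membrane-protein candidates, match detergent and lipid or add the standard to the lysate. Not every lab sees such shifts, so use those lanes to check yours.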